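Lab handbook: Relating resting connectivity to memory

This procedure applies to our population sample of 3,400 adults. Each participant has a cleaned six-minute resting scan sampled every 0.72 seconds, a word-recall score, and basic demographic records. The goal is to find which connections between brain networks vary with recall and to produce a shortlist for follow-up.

The usual approach is to fit about 25 networks so that there are few edges to test. However, this forces distinct signals into single time courses, probably creating spurious edges before memory is even considered. Stochastic PROFUMO at 100–150 modes retains broad networks and adds overlapping subcomponents, making connectivity sparser and much more consistent.

1. Smooth to about 5 mm FWHM, keep cortical and subcortical smoothness uniform, and avoid subject-level SVD reduction. The stochastic version alone may not preserve extra modes.
2. Fit 25, 100 and 150 modes. The smallest serves as a reference, and benefits beyond 150 are not established.
3. Correlate subject maps with group maps. Values under 0.1 suggest noise, while those over 0.99 suggest reversion to the prior.
4. Count non-empty, non-artefactual modes for the group and each subject. This check is essential, because classic PROFUMO can leave about 40 even when you request far more.
5. Match maps one to one with the reference. Retain matched (primary) modes, unmatched (secondary) modes and all their edges, since both kinds carry signal.
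6. Calculate Tikhonov-regularised partial correlations, starting at 0.01. Apply z = atanh(r) and correlate upper triangles between participants to measure consistency.
7. Look for merging. Weight the data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated time courses. Expect most components to correlate best with larger-fit modes, although those also offer more candidates.
8. Repeat after regressing out the other coarse time courses. A reversal suggests that secondary modes capture activity shared between networks.
9. Recompute connectivity from time courses regressed without the group prior, and confirm that split halves identify individuals. Shrinkage contributes an unknown amount to consistency.
10. Select dimensionality by cross-validated prediction of a trait outside the memory analysis, because the most consistent fit need not predict best. Only then test edges against recall, correcting for multiple comparisons.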